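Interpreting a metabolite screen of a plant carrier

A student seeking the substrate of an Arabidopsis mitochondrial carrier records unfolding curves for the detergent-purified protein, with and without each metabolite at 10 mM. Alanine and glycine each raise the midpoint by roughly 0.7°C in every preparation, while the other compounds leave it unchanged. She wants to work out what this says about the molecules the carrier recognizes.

A melting shift reflects both recognition and general stabilization, so write approximately ΔTm = S + N. For 10 mM glycine or alanine, the nonspecific term N can alone reach 0.5–1°C. Replication only sharpens the sum, similar compounds may share N, and inactive compounds reveal nothing about it.

In carriers with known, unrelated substrates, S should vanish, exposing N. Therefore, measure several alongside the target at 10 and 50 mM in matched conditions, each against its own baseline. Comparable shifts give no evidence for S. A clear excess in the target justifies transport assays.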